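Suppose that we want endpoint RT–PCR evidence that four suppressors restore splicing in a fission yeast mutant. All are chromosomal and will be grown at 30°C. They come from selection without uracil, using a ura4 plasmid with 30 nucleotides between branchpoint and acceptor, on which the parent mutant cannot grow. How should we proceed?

These candidates have cleared a low bar. Any test satisfied by slight activity passes weak and strong samples together, much as cold detergent leaves both loosely and firmly attached membrane proteins insoluble.

Growth therefore promises no visible band. Even wild type splices this reporter poorly, so a complete suppressor could resemble its parent on a gel and be wrongly discarded.

Retain the weak reporter for selection, but choose another for RT–PCR. Compare spacings of 12, 16, 21 and 30 nucleotides in wild type and parent, with 12 as the detection control. Take an intermediate whose spliced band is clear in wild type and reduced in the parent, even if both grow. Swap it into each suppressor and look for recovery of that band.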